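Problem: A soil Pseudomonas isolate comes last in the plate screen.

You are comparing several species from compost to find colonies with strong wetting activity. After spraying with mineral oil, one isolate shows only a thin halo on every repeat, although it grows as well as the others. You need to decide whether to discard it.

Keep it until you have tested the colony itself. Halos depend on movement across agar, so a poorly soluble surfactant may be underrated on every repeat. How commonly this occurs is unknown, so check all your isolates. Vortex an unsprayed colony in 500 µL of sterile water for 10 seconds, put 20 µL on Parafilm and measure its diameter after one minute, beside water and 1% SDS. Wider drops mean more recoverable activity. Report that ranking alongside the halos, and consider an isolate inactive only if both tests are negative.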